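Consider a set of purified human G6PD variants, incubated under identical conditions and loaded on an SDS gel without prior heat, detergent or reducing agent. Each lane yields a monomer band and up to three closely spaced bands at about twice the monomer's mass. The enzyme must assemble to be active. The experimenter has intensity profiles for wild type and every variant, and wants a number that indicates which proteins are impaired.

A band's intensity depends both on what was in the tube and on what survives the gel's SDS. Normal assemblies survive poorly, so active enzyme appears as about 70% monomer. Impaired structural NADP+ binding yields a dysfunctional dimer that resists dissociation and migrates slowly, presumably because it is distorted.

The defect therefore moves signal from monomer into the top dimer band. Total dimer rises, so scoring it as health can reverse the ranking.

To isolate the defective species, measure background-subtracted intensities for top (T), middle (D) and bottom (B) dimer and monomer (M). Dividing by their sum cancels loading differences:

Top fraction = T / (T + D + B + M).

Calculate the other fractions likewise. Compare with wild type across at least three independent runs by one-way ANOVA and Dunnett's test. Increased top fraction with decreased monomer indicates a defect, although normal fractions cannot establish normal function.

Since these numbers describe survival during electrophoresis, and findings differ among laboratories, test the interpretation yourself by activity assays and size-exclusion chromatography.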